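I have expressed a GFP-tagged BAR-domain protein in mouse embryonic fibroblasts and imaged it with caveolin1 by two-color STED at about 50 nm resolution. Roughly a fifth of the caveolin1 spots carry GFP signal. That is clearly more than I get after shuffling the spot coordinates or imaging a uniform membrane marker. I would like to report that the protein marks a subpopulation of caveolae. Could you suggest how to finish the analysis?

Before making that claim, add clathrin as a third color in the same sample and score caveolae individually. Caveolae often adjoin clathrin-coated structures, so protein on a clathrin rim can overlap them in STED. Shuffling destroys this adjacency, and a uniform marker lacks it. A true subset partner and a clathrin protein can therefore both pass your controls at about 20% overlap.

1. Remove cytosolic and vesicular signal by unroofing. Place cells in 70 mM KCl, 30 mM HEPES (pH 7.4), 5 mM MgCl2, and 3 mM EGTA, squirt them with 2% paraformaldehyde through a 19-gauge needle, and postfix in 4%.
2. Stain with Atto647N anti-GFP nanobody, rabbit anti-caveolin1 with Alexa594, and mouse anti-clathrin heavy chain with Alexa488. Deplete the first two at 775 nm and the third at 592 nm.
3. Calibrate scoring on parallel samples, substituting cavin1 as a caveolar reference and dynamin2 as a clathrin-associated reference.
4. Calculate occupancy, the fraction of caveolin1 spots with above-background candidate signal within about 75 nm of the center. Also score clathrin structures, including their rims.
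5. Recalculate occupancy for caveolae near and far from clathrin. This is your most informative comparison. Start with a cutoff 100–150 nm from the clathrin edge, and vary it, because the split is reasoned but unvalidated.
6. Align and average about 100 caveolae, and compare the radial profile with caveolin1. Inspect single spots too, since averaging dilutes a subset.
7. Call the protein caveolar if it follows caveolae, persists away from clathrin, and exceeds both chance and dynamin2. Overlap confined to clathrin's neighbors remains unproven.

Confirm with an antibody against the endogenous protein, and resolve ambiguity by correlating STED with platinum replica electron microscopy. Your conclusion will cover fixed bottom membranes, where transient, sparse, or easily washed-away binding can be missed.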